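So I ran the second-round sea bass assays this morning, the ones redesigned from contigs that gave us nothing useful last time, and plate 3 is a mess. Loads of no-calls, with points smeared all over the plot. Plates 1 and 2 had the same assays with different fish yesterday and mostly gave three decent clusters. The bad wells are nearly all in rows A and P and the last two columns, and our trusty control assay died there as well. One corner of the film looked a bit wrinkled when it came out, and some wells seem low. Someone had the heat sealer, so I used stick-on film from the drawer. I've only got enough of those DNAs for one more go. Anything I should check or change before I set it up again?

That looks like evaporation under the stick-on film, given the edge pattern, low wells and dead control. Wait for the heat sealer and use yesterday's film and settings.

First run a dummy plate of water through the full programme and check the edge volumes. If they drop, check lid pressure and temperature, or change cyclers. Then try spare DNA with the control assay in a few edge wells, using today's reagents.

Repeat only the failed or low wells and their doubtful neighbours, placing them centrally with no-template controls and good fish from plates 1 and 2 to anchor the clusters. Spin down and inspect the seal before cycling. Keep interior calls that cluster cleanly, which saves DNA, and don't judge the redesigns on this plate.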